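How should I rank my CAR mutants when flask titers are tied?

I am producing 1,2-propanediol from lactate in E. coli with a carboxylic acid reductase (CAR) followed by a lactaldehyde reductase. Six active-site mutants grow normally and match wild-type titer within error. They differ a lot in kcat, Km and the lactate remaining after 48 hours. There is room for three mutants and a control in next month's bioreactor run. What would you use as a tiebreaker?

Most people would take the lowest residual lactate or the highest kcat/Km. Both tend to favor fast lactaldehyde formation, which may be harmless in a flask but overwhelm the second enzyme at bioreactor flux. Accumulated aldehyde damages cells and can be oxidized to lactate again, so high lactate does not necessarily mean a sluggish CAR.

Use your kinetics to make the three picks as different as possible. Evaluate kcat × S/(Km + S) relative to wild type over believable internal lactate concentrations, S, and look at kcat/Km alongside it. Take the slowest mutant first, however much lactate it left, since a much weaker enzyme can come out ahead in the reactor. With titers tied, add one from the fast end and one in the widest remaining gap. Wild type is your control.

Monitor growth, lactate and diol, plus lactaldehyde if you can. Healthier, better-converting slow strains would point to overload, and reduced CAR induction gives an independent check. There is too little evidence to assume that slow will win. Replicate your leader and test it with feeding before mutating it again.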